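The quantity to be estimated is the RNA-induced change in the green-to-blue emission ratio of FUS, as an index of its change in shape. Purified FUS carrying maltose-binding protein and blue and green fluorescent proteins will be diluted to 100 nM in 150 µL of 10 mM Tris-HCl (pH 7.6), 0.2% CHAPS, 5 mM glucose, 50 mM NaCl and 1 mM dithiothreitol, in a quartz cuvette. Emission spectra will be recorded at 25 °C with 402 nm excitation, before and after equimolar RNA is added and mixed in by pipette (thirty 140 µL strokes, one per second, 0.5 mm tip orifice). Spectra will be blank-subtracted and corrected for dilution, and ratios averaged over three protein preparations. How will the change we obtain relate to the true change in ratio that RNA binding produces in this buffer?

The two spectra differ by both RNA addition and thirty pipette strokes, so the difference measures binding only if mixing leaves the protein unchanged. A flow of 140 to 280 µL per second through a 0.5 mm orifice gives a wall shear rate of roughly 10,000 to 20,000 per second. Nearly the whole sample passes through sixty times, with repeated renewal of its contact with plastic and air.

A stable globular protein would usually tolerate this, but FUS has a long, disordered, self-associating region and aggregates readily under agitation. The low concentration, maltose-binding protein and CHAPS offer some protection, but low salt favours self-association, and with only 15 pmol present, small absolute losses matter. Appreciable aggregation is therefore likely.

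Simple removal of protein would dim both colours equally and cancel in the ratio. Aggregates remaining in the beam, however, bring fluorophores on different molecules together, alter energy transfer and scatter light. Even a modest aggregated fraction could rival a conformational signal. RNA can also change how much FUS aggregates, so subtracting a buffer-mixed control would not necessarily correct the error. Blanks, dilution correction and averaging will not remove it.

The measured change will probably combine RNA binding with mixing-induced aggregation, and its bias in size or direction cannot be calculated beforehand. RNA should instead be mixed in with minimal, gentle handling, after confirming that buffer added in the same way leaves both intensity and ratio stable. Light scattering or a spin followed by remeasurement should confirm that the protein remains soluble.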